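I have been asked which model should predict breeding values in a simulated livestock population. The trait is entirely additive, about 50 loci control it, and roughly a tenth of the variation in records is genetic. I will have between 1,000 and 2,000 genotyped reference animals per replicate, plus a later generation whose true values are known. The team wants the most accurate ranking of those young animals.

My instinct says that scarce, noisy records call for GBLUP, but the locus count matters more. With about 50 QTL, trees can focus on markers near the largest effects, while GBLUP gains almost nothing from sparsity. Small references and low heritability actually favour the forest here. I will tune a random forest on a spare replicate, then compare both models' correlations with true values, paired across 20 others. I will repeat this with 100 and 5,000 QTL, expecting the forest to lose its lead while GBLUP's accuracy hardly moves.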